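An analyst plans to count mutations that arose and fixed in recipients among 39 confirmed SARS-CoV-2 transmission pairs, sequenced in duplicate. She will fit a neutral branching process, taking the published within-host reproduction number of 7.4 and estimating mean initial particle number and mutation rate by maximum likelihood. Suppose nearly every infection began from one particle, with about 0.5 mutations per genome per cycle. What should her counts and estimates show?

Most recipients, roughly 35 to 38 of the 39, should show no new fixed mutations, and the rest usually one. The fit should give close to one founding particle per successful infection and a mutation rate compatible with 0.5, with a wide interval.

A mutation fixes only if it precedes the common ancestor of all surviving lineages. Assuming geometric offspring numbers, the founder leaves exactly one surviving line with probability 1/7.4, or about 14%. Multiplying by the roughly 40% chance of a mutation in that cycle, and allowing for further cycles, gives about 6% of recipients. Several surviving founders would make fixation essentially impossible.

An error in the borrowed 7.4 would have to be large to alter this picture. Values of 4 or 12 give roughly 12% or 3%, still just a few recipients. The fitted mutation rate could shift about twofold, comparable to the sampling uncertainty from so few events. Fixations would still require single surviving lineages to be common, so the conclusion of a very narrow bottleneck stands.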